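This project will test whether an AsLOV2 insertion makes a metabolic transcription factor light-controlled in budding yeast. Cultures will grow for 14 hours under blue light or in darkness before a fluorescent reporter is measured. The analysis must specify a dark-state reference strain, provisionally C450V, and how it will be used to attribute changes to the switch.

Mutants described as locked can still respond to hours of light. This is known for C450V in a Gal4-VP64 insertion switch in HEK293T-derived cells, though results vary between labs, so in yeast it is a risk we will check. We will measure C450V, Q513L, the parent and the insertion-free factor, unlit and under the full exposure, subtracting autofluorescence. Flatness alone will not qualify a strain, since inactive proteins are flat too. The reference will be an expressed mutant matching the parent's dark output in both conditions. Failing that, we will designate none as locked.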